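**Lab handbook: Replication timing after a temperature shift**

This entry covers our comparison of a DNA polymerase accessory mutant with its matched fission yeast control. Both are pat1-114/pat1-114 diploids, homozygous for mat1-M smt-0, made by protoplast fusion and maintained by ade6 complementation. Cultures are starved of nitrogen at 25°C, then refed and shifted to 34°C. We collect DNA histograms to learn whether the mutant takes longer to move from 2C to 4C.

1. **Use the existing stocks.** Adenine-selected diploids cause trouble when they come from standard h⁺ and h⁻ parents and depend on both mating types to enter meiosis. Cells that express one type, or mate, then distort the histogram. Our stocks carry only a nonswitching M allele, and Pat1 inactivation bypasses mating-type control, so ordinary adenine selection is adequate.
2. **Keep precultures at 25°C.** Warming can inactivate Pat1 prematurely.
3. **Take a sample before shifting.** Both strains should be mostly at 2C, because unequal G1 arrest would obscure a timing difference.
4. **Shift the cultures together and fix samples in 70% ethanol every 15 minutes through S phase.** Sparse sampling can miss a short delay.
5. **Treat with RNase, stain, and gate single cells.** RNA and clumps both add misleading signal.
6. **Compare the progression to 4C across independent cultures.** Check nuclear divisions in later samples, since DNA content alone does not identify meiosis.
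7. **Report the result as applying to Pat1-induced meiosis.** Forced induction can miss normal controls on S-phase entry, including Mei3's separate contribution.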